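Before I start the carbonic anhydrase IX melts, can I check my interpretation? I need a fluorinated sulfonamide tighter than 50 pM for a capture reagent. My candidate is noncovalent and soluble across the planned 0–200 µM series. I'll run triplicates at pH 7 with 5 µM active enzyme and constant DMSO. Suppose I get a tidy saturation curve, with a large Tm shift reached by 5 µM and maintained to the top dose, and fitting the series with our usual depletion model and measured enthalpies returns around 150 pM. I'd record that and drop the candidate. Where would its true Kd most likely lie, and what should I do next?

A large shift by 5 µM makes sense for a tight binder titrating 5 µM enzyme. The flat stretch afterwards is what bothers me. In the equilibrium model, free ligand keeps favouring the folded state, so Tm should continue rising with concentration even after the sites are nearly full. Going to 200 µM should give a clear further increase.

A solubility ceiling could flatten the curve, but you have excluded that, along with covalent attachment and varying DMSO. The enzyme is active and the break falls at one equivalent, so a concentration error looks unlikely. Binding to unfolded protein could offset stabilisation, though it would be a coincidence for that to cancel it from exactly one equivalent onwards.

What fits better is a ligand that stays bound for longer than the melt takes. If the complex unfolds irreversibly before the ligand can exchange, each enzyme molecule is effectively locked in, and extra ligand adds nothing. That is plausible here: with an association rate of a million per molar per second, a Kd of 10 pM implies a residence time of about a day before heating. The plateau would then reflect how quickly the intact complex denatures, and an equilibrium fit would read that capped shift as weaker binding. Measured enthalpies and triplicates would not correct this.

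I would expect the true Kd to lie below 150 pM, quite possibly below 50 pM. I am fairly confident the fit would be invalid, and moderately confident of the direction, but the melts cannot establish that you meet the cutoff. Keep the candidate and measure its affinity at your working temperature by competition against a well characterised tight inhibitor, incubating until both orders of addition give the same answer.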